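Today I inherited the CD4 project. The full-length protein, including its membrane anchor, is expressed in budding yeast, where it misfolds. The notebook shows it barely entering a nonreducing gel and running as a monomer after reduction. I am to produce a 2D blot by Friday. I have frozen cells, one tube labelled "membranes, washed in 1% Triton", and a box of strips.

I must keep detergent away from the membranes until they go into the complete reducing buffer. That means starting from the frozen cells. Triton may already have turned the aggregates in that tube into larger ones that urea, thiourea, CHAPS and DTT cannot dissolve, which would leave my CD4 in the final pellet. I can save the tube for reducing SDS-PAGE.

I'll lyse in phosphate buffer with EDTA and PMSF, clear at 800 × g for 5 minutes, and collect membranes in the cold at 16,000 × g for 45 minutes. I won't wash them. For each gram of cells, I'll add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. After an hour of mixing at room temperature, I'll spin equally hard and long at 20°C, then add ampholytes to 0.5% to the liquid.

This behaviour is known for very few proteins, so I'll boil what remains in 4% SDS with DTT and blot matching shares of both fractions before I commit a strip.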